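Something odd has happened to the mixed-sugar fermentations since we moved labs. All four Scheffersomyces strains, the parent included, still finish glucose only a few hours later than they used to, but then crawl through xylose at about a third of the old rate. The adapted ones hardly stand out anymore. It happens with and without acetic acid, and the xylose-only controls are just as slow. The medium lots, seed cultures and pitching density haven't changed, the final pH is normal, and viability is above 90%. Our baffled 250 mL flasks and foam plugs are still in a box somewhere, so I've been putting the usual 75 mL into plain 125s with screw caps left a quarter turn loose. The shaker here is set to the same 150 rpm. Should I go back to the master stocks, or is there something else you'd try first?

I'd fix the aeration first and leave the master stocks frozen. You've gone from 30% to 60% fill, lost the baffles and restricted gas exchange, all of which cut oxygen supply. Scheffersomyces needs some oxygen to ferment xylose well, partly to reoxidize NADH, while glucose fermentation is much less sensitive. Once oxygen sets the rate, adapted strains will look like the parent.

Dig out or borrow baffled 250s and foam plugs, and run 75 mL alongside your current setup, using the parent and your best adapted strain in duplicate on xylose alone. If you can't find them, try 25 and 40 mL in the plain 125s with cotton plugs or loose foil. You should see a difference within a day or two. Measure ethanol as well, because too much air trades ethanol for biomass, and weigh the flasks to keep track of evaporation at small volumes.

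If the original flasks only partly restore the rate, check the shaker's orbit, since 150 rpm transfers less oxygen with a smaller throw. A pen taped to the platform will trace it on a card held still against the tip. Try 180 to 200 rpm if it's smaller, and check the actual temperature with a flask of water. I'd only revive the masters if xylose is still slow after that.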